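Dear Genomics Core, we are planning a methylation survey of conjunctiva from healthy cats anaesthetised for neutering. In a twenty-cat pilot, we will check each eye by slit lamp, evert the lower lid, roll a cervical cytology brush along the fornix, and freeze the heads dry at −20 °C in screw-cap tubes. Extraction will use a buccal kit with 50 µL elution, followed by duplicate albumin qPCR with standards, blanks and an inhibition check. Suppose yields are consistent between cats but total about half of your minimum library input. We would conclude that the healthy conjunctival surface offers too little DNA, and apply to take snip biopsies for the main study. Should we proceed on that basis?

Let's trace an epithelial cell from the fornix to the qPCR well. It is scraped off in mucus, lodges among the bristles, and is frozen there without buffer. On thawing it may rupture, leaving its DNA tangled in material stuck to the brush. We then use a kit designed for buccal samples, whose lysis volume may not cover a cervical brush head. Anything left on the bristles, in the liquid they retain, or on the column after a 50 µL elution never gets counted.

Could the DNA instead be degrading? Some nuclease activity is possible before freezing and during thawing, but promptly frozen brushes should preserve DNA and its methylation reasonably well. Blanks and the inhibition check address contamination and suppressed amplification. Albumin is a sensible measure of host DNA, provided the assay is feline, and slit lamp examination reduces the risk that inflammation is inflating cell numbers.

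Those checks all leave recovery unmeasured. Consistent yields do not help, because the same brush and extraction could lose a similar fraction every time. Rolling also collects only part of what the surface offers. How large a part, with this particular tool? A head built for the human cervix may barely enter a cat's fornix, and its sparse bristles may carry away little of what they loosen. Better lysis cannot rescue cells that were never collected. A small flocked swab should reach more of the mucosa, hold a thin film in its dense fibres and sit fully under the kit's buffer, easing the release problem too. It scrapes less, so we have to measure the net effect, but a twofold gap could well come from the device alone.

I would hold the biopsy application and make one change to the pilot. Sample a randomly chosen eye of each cat with a small flocked swab and the other with the brush, then extract both alike into 50 µL. If the swab meets the library minimum, use it for the survey.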